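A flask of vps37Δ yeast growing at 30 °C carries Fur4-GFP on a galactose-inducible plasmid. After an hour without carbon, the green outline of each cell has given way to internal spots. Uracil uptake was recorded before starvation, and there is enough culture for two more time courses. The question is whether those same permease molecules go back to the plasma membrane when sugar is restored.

Most people would first add cycloheximide, reasoning that:

Surface change = new delivery + recycling − internalization.

Isolating recycling requires removing new delivery alone. Cycloheximide, however, also abolishes detectable Fur4 recycling in this strain, so both gains vanish.

Suppress new delivery through the promoter instead, with 20 minutes of glucose before starvation. Refeed without the drug, then follow images and 100 × uptake / pre-starvation uptake for an hour, alongside a drug-treated negative control.

Conversely, adding cycloheximide while Fur4 is still at the surface leaves only the loss term, which measures internalization.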